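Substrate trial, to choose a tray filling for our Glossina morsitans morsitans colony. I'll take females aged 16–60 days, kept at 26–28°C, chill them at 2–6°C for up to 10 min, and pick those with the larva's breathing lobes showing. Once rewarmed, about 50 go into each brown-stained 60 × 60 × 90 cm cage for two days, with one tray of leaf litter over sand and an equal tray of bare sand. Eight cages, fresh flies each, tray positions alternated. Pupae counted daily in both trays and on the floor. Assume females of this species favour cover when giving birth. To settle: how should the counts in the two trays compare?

The obvious expectation is more pupae in the leaf litter tray. The trays are equal in area, the females favour cover, and larvae burrow close to where they are dropped, so the counts should follow the mothers' choices. Alternating positions balances any pull towards one side of the cage.

Could chilling and handling make heavily pregnant females abort or drop larvae wherever they happen to be? To erase the difference, this would have to affect most births. A few minutes at 2–6°C is a routine way of sorting tsetse, and they recover within minutes of rewarming. Visible breathing lobes mean that the larvae are nearly mature, and the females have up to two days at colony temperature in which to settle and give birth. Both trays are offered to the same handled flies, so any indiscriminate births would narrow the gap a little without favouring bare sand. Most of those would land on the floor, which is counted separately.

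With about 400 females across eight cages, a few disrupted births will not hide a real preference. Compare the litter tray's share of tray pupae cage by cage. The expectation holds: leaf litter over sand should collect clearly more pupae than bare sand, though some will appear in both, and it is the filling to choose.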